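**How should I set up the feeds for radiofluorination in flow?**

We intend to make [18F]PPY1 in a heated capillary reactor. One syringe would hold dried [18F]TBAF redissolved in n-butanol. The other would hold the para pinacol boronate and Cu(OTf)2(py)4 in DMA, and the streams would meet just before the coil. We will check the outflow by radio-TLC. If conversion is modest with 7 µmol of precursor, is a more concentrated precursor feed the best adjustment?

**Best answer**

First move the copper to the fluoride side and give the two time together. In a stirred 600 µL vial reaction, a 5-minute pre-stir roughly doubles conversion with 7 µmol of this boronate, which is more than you gain by increasing it to 12 µmol. Your layout gives the copper no contact with fluoride before the boronate arrives.

Dry the fluoride with 0.75 µmol tetrabutylammonium bicarbonate and dissolve it in 200 µL n-butanol. Add 4.9 mg Cu(OTf)2(py)4 in 100 µL DMA, stir for 5 minutes at room temperature, and load that as one feed. The other is 7 µmol boronate in 300 µL DMA. Equal flow rates preserve the 1:2 n-butanol:DMA ratio. Begin with a 10-minute residence time at 110 °C, and collect the cooled outflow in 1 mL water.

The size of the benefit in flow is unproven, so check it in duplicate against your original layout, matching fluoride batch, reagent stocks, volumes and heating. Build your starting method around the pre-stirred feed and leave the precursor at 7 µmol.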